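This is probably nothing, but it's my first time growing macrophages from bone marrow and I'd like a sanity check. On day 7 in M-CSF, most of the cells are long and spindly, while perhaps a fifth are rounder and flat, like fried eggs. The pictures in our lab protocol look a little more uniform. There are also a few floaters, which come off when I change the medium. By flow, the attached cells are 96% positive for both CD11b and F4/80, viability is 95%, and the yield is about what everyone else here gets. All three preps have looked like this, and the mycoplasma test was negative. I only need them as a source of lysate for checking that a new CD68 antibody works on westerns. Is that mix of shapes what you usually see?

Yes, that mix is normal for day 7 bone marrow macrophages in M-CSF. Spindly cells and flat, fried-egg cells routinely share a dish, with the proportions shifting with density, serum and plastic, and a few floaters are expected. With 96% double-positive cells and 95% viability, you can go ahead and lyse them.

Wash twice with cold PBS and scrape directly into RIPA with protease inhibitors, using about 100 to 150 µL per well of a six-well plate. Leave the lysate on ice for 20 minutes, spin for 10 minutes at top speed in a cold microfuge, and load 10 to 20 µg per lane. If you have a nonmyeloid lysate handy, such as mouse T cells, run it alongside as a low-expression control.

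CD68 is heavily glycosylated, so expect a broad band or smear at roughly 75 to 110 kDa, well above the predicted 35 kDa. Before adding sample buffer, check that the antibody recognizes your species and whether it needs nonreducing conditions, as the common anti-mouse clone FA-11 generally does. If the datasheet doesn't say, run lanes with and without reducing agent so that you don't reject a good antibody.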